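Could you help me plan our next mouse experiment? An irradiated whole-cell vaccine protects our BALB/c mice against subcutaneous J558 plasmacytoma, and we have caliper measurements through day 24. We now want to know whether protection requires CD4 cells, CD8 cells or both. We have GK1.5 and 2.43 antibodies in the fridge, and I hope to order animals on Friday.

Most people would inject the antibodies and see which abolishes protection. That assumes they hit only host cells. Yet another plasma cell tumor, MOPC315, reportedly expresses CD4, and an antibody that suppresses the tumor can hide lost immunity. The evidence is thin, so check your own cells before ordering.

Stain your challenge stock with both depleting clones, using Fc block, a viability dye, isotype controls and splenocytes as a positive control. Repeat on tumor from untreated mice, gating out host lymphocytes, since expression can change in vivo.

If the tumor is negative, cross vaccine or control with depletion or isotype, and verify depletion. Protection is mean log burden in controls minus that in vaccinated mice. The subset's contribution is protection under isotype minus protection under depletion.

If it is positive, test that subset without the antibody. Transfer negatively selected T cells from vaccinated or control donors, with and without the subset, into naive mice before challenge. Merely depleting earlier is unreliable because antibody lingers.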